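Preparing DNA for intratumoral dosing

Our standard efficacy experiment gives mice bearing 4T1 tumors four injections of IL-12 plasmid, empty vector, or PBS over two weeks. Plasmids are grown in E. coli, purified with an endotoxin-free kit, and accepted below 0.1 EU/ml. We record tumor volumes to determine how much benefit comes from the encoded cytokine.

1. Vortex each plasmid with 0.03 volumes of TE-equilibrated Triton X-114, because accepted batches may still contain tumor-slowing stimulants invisible to endotoxin assays.
2. Chill on ice for 15 minutes, then hold at 37°C for ten to separate the phases.
3. Centrifuge at room temperature to prevent remixing, and save the upper, DNA-containing layer.
4. Complete three rounds, then isopropanol-precipitate and ethanol-wash to recover clean DNA.
5. Pilot extracted vector against unextracted vector and PBS, since evidence is slim. Suspect CpG motifs only if slowed growth persists.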